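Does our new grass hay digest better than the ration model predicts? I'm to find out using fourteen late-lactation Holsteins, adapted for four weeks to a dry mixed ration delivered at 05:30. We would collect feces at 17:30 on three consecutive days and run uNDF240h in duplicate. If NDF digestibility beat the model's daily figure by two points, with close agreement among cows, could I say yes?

Carryover from the old hay would be most people's concern, but four weeks is ample for that to clear.

I'm less comfortable comparing a snapshot with a prediction for the whole day. When individuals share a rhythm and are all observed at one stage of it, they share an error too. They can agree beautifully and all be off.

These cows share a feeding time, and 17:30 is twelve hours after it. Feces then tend to be rich in marker, probably because eating and rumination shift digesta unevenly, and that raises calculated digestibility. A bias of roughly one to three points could account for the entire advantage. I couldn't say yes, and we might pay a premium for ordinary hay.

Under once-daily morning feeding of a dry ration, the marker and the digestibility estimate are usually lowest 0–4 hours after delivery and near maximum at 12. I'll keep the 17:30 sample, add one at the next 05:30 delivery, and average them for each of the three days. If we can afford only one visit, it should be at 13:30, eight hours in. I won't simply subtract two points, since that range is too rough to be a correction.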